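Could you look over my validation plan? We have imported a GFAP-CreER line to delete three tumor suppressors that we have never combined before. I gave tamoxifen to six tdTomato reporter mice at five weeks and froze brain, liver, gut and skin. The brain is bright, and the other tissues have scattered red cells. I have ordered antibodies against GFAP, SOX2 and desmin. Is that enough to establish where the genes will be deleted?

Add CD31, because your panel cannot identify endothelium. GFAP-CreER can recombine in a few skin endothelial cells, enough to cause angiosarcoma in nearly every mouse when Pten, Trp53 and Ptpn12 are lost, although Pten/Trp53 loss alone leaves skin vessels free of lesions. Starting with head, paw and perianal skin, find CD31-positive vessels first, then check them for tdTomato in confocal stacks. Score about 3,000 endothelial cells per site across mice, alongside uninduced controls. Finding none puts labeling below roughly 0.1%. The evidence comes from one line, so measure yours.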